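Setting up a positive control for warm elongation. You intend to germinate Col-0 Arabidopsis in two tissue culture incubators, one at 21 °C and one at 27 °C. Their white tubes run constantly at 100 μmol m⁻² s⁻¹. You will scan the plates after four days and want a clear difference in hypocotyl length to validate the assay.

Expect only about 20% extra length, even with both incubators working properly. Bright continuous light nearly abolishes the response in seedlings warmed from germination, largely through CRY1.

Test both temperatures at your present intensity and at 10 μmol m⁻² s⁻¹, where the gain should be around 150%. Compare actual lengths as well as percentages. If the bright plates respond weakly, adopt 10. If you must keep the brightness, retest with 8-hour days, or hold all plates at 21 °C for four days and then warm half for four more.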